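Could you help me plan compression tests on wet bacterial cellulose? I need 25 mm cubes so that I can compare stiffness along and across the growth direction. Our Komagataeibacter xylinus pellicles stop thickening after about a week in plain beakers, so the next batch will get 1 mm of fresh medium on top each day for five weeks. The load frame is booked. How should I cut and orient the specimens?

Nothing in those beakers holds the pellicle in place. Even 1 mm feeds can submerge it, starting new, unbonded sheets, so your tests would measure a loose stack. Before inoculating, fix stainless steel mesh rigidly at the starting liquid surface, and begin feeding once the first pellicle has grown into it. Choose openings near 1 mm, since 0.2 mm gives no attachment and 2 mm costs more material at peeling. Confirm that layers in an offcut cannot slide apart, then cut paired cubes at equal heights, marking the growth direction.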